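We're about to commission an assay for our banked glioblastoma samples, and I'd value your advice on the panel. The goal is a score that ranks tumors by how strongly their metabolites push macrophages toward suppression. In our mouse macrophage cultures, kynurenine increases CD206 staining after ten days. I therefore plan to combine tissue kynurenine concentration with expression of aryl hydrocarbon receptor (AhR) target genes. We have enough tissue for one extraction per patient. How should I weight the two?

Settle what belongs in the score before using that tissue. During a ten-day incubation, macrophages can make quinolinate from kynurenine, and it probably accounts for your staining. Both proposed measurements could miss it. In tumors, cancer cells can supply kynurenine while macrophages finish the pathway, so equal kynurenine levels need not mean equal quinolinate exposure.

1. Return to culture with solvent, kynurenine and quinolinate groups, using 20 µM of each metabolite. Give half of each group UPF648 to inhibit kynurenine 3-monooxygenase.
2. Read CD206 on days six and ten. Quinolinate should act earlier.
3. Measure quinolinate in cells and supernatant by LC-MS to verify the inhibition.
4. Make the decision from the inhibited wells. If only quinolinate still works there, add it and its biosynthetic enzymes to your panel. If kynurenine also works, investigate direct signaling or another branch first.

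PPARγ targets are reasonable exploratory additions, given the proposed signaling through NMDA receptors and Foxo1. AhR is not excluded. Support is largely from mice, so repeat the comparison in human macrophages before fitting any weights.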